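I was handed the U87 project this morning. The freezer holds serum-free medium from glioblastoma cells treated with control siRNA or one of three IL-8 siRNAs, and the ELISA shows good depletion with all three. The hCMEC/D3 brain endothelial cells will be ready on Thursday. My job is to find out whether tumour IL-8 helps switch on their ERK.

If I use these neat, I could miss a real effect, since residual IL-8 and other factors may saturate ERK. I'll start with control medium alone, undiluted and at 1:5, 1:20, 1:50 and 1:100, extending until the five-minute signal drops. I want a point just off the plateau and well clear of baseline. My first guess is 1:20, or 50 µL plus 950 µL serum-free medium, but our cultures may differ. I'll lock one dilution for all four media before replicating, and claim a contribution only at that dose.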